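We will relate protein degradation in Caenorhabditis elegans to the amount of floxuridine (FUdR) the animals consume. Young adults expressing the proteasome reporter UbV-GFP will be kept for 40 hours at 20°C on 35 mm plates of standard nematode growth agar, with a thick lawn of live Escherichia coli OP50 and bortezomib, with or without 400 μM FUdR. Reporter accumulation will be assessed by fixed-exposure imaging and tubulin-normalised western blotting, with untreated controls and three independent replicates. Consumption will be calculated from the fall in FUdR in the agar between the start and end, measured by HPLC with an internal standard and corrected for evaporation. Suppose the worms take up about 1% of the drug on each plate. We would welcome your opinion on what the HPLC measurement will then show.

The step your controls cannot check is equating drug lost from the agar with drug eaten by worms. Assuming roughly 4 mL of agar, each plate holds 1.6 µmol of FUdR. A 1% uptake is 16 nmol, taking 400 µM to 396 µM, which is comparable to or below ordinary extraction and HPLC error.

Meanwhile, live E. coli takes up FUdR and cleaves it to 5-fluorouracil with thymidine phosphorylase. The lawn need only process 1% to equal the worms' share, and a thick lawn supplied by diffusion for 40 hours will probably process many times that. The internal standard and evaporation correction would look fine throughout. Bacterial products may also contribute to the reporter response, although that would alter its mechanism without invalidating the treatment comparison.

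I therefore expect a substantial fall in FUdR, probably with a 5-fluorouracil peak, that is nearly the same with or without worms. It would mostly measure bacterial metabolism and greatly overstate consumption. Compare lawn-only and sterile plates to confirm this, but neither subtraction nor killed bacteria will reliably reveal a 1% difference. Instead, relate degradation to a series of applied doses, or measure FUdR and its metabolites by LC-MS in washed, gut-cleared worms, reporting that as internal exposure.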